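**Study guide: Unequal losses**

Retinal flat mounts are meant to show how many cells an eye retains. Dissection, though, removes a variable strip of the thinly populated edge. The remaining tissue gives too low a total and too high a density, even when every visible cell is counted. In general, losing a distinctive portion makes the rest a poor sample.

**Apply it**

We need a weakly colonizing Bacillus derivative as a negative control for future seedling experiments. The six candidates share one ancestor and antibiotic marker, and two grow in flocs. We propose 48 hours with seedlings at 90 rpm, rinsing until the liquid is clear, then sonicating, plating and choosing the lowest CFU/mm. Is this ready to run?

Here too, part of the specimen goes before counting, and whichever group loses most will seem to have had less.

| Retina | Root |
|---|---|
| Dissection | Rinsing |
| Lost edge | Detached biofilm |
| Low cell total | Low CFU |

Root length is unchanged, so bacterial density falls, unlike retinal density. Your "negative control" could be an excellent colonizer.

Revise the plan, because floc formers can build thick biofilms that rinsing largely removes. Standardize on two slow dips, with photographs of spare roots before and after. For each candidate, also shake six colonized seedlings in fresh medium for 48 hours, each alongside a sterile seedling, and count the recipients' bacteria. Choose a strain that scores low in both assays and shows little biofilm before rinsing.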